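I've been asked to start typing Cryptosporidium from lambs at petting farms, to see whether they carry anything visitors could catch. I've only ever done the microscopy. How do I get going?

I'd identify species by nested 18S PCR and Sanger sequencing, then subtype any C. parvum at gp60. You'll mostly find C. parvum, the main risk to visitors, C. ubiquitum, which is also zoonotic, and C. xiaoi, which rarely infects people. Microscopy can't reliably separate them.

Collect fresh, individual samples across pens, including healthy and bottle-fed lambs, and record ages. C. parvum peaks at about one to three weeks, while the others are commoner later. Shedding varies, so sample twice if possible. Refrigerate the faeces, freeze an aliquot and avoid formalin, which spoils PCR. Wear gloves and wash your hands, as alcohol gel won't kill oocysts.

Extract about 200 mg with a stool kit that includes bead beating, or add five cycles of liquid nitrogen freezing and thawing to crack the oocysts. Practise on your own microscopy positives first.

Use the Xiao 18S primers, which give about 830 bp. Start with 2 µl DNA in 25 µl, 35 cycles per round and annealing at 55 °C, carrying 1 µl into round two. BSA at 400 ng/µl in round one helps with inhibitors, and if a known positive fails, dilute it tenfold. Include extraction blanks, water and a positive control, and keep setup in a separate room from products, because nested PCR contaminates easily.

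Sequence both strands and compare with established references. For C. parvum, follow with the Alves gp60 nested PCR, expecting families IIa and IId, both zoonotic. C. ubiquitum needs its own gp60 primers.

For hundreds of samples, screen by qPCR and type only the positives. A C. parvum-specific qPCR also finds infections masked by C. xiaoi. For a few dozen, a reference laboratory may be cheaper, and is worth asking for control DNA anyway.

Agree beforehand who tells the farms and public health about positives, and explain that negative results never replace handwashing.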